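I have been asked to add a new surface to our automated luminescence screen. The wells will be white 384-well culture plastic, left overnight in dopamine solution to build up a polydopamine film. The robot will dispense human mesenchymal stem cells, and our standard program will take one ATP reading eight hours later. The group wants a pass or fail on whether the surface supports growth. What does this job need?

First I must add later plates, so that I have coated and uncoated wells at about 6, 24 and 72 hours, with parallel wells for DNA content. The ATP assay destroys the cells, so each time needs its own plate.

My reason is what happens with marrow stem cells on heavily coated polystyrene. They stick more firmly yet divide more slowly, and viability signal exceeds the control for roughly 12 hours, then trails it at 24–72 hours. Our eight-hour reading could pass a surface that slows growth. Findings vary among labs, and this is a different plate format, so I need to see what ours does.

I will seed sparsely, subtract cell-free blanks, and divide each value by its uncoated control from the same time. If signal and cell number both finish lower, I will confirm with EdU and a dead-cell stain. A fall in signal alone would send me looking for interference or altered metabolism.

I will base the verdict on late cell number and put forward a light coating as our default growth surface.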